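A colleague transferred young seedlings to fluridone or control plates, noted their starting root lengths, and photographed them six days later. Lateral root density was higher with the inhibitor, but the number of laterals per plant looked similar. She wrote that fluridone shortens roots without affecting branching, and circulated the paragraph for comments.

Checking the totals was reasonable, but it cannot support her conclusion. Fluridone induces extra laterals along root that is already present, apparently by raising auxin for a while, and suppresses them along root formed later. Similar totals are just what those opposing changes can produce. Restricting the analysis to new growth would also overlook the induction.

She can recover much of the answer now. On each photograph, she should measure the recorded starting length down from the root–shoot junction and draw an approximate boundary. She should then report emerged laterals and length on either side, against the equivalent control region. Any excess in the upper count is a real increase, although separating initiation from quicker emergence requires staging primordia.

Her endpoint remains a weakness, since six days spans both the early auxin response and the later carotenoid deficiency. In the repeat, she should mark tips at transfer, image daily and score both regions at roughly three to four days, confirming that this window suits her plates. Until then, the claim of unaffected branching should come out.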